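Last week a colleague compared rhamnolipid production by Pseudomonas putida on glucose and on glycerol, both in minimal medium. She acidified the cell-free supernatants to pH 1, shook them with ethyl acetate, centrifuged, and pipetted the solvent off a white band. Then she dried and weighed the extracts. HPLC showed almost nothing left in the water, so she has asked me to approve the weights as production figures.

These weights probably understate production. Excess acid promotes that band, an interphase that appears to trap rhamnolipid, so the water can be emptied while half the product misses the solvent. Repeat at pH 3.0, correcting overshoot with NaOH before adding solvent. Too little acid also promotes the band. Assay the starting supernatant and the organic phase by HPLC, multiply each concentration by its measured volume, and report recovery as organic mass divided by starting mass. The optimum rests on limited evidence, so compare recovery at pH 2–5 if the band persists.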